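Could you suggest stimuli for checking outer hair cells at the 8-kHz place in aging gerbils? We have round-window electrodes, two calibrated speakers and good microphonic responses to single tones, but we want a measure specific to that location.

The usual first attempt is an 8-kHz probe with a saturating tone beside it, but that isolates currents that mostly cancel. Keep the saturating tone at 8 kHz, since it determines the place tested, and probe at 3.8 kHz, which should drive those cells nearly in phase. Subtract the complex 3.8-kHz response to both tones from the response to the probe alone. In chinchillas, octave spacing lifts this difference from roughly 18 dB below the probe-alone response to roughly 8 dB below. Those sizes are unverified in gerbils, so pilot both spacings.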